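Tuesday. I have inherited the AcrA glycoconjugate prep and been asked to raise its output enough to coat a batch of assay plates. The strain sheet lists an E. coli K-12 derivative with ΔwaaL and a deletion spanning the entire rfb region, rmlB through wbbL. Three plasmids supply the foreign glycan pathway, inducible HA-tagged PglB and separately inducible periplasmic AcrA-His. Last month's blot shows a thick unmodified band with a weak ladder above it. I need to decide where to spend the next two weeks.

Could the host be responsible? With only waaL removed, K-12 retains O-antigen genes that sometimes suppress foreign glycosylation, and low conversion would make me try deleting wbbH through wbbL. But those five genes fall inside the deletion on this strain sheet. They cannot be interfering, so I will get on with routine optimisation.

First, I need a number of my own. I will run fresh cultures with and without PglB and image the anti-His blot below saturation. After subtracting background, I will divide the full ladder signal by ladder plus unmodified AcrA. A duplicate blot with glycan antiserum will tell me whether those upper bands really carry our sugar.

Second, I will test glycan supply by restoring the ligase in a sample of this strain and immunostaining it. I should also read the plasmid map to make sure that plasmid and host together provide every precursor and the initiating enzyme. A positive stain will only establish that the glycan is made.

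Third, I will probe membranes for the HA tag. Weak PglB expression can leave almost all the carrier bare. If the signal is poor, I will verify the construct and titrate its inducer while watching growth.

Fourth, I will adjust AcrA induction against the best PglB setting, check export to the periplasm, and sample several harvest times. I will keep sample preparation constant so the fractions are comparable.

Fifth, I will purify from the two most promising conditions and measure conjugate sugar per litre. A better fraction is no use to me if it only reflects less AcrA.

Finally, I will repeat the winner and calculate the culture and resin volumes for the plate batch from that pilot.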